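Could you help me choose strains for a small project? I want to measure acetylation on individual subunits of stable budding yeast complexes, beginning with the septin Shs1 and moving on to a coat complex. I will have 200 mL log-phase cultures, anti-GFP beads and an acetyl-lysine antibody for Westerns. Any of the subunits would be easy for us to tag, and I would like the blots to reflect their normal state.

Most people would start by putting GFP on each protein of interest. On the Shs1 C terminus, however, GFP or even triple-HA sharply weakens the acetyl-lysine signal, and you could mistake real acetylation for background. Purify untagged Shs1 through Cdc11-GFP instead. Identify its band using a strain that lacks it, and judge the blot against its silver-stained amount. The effect is not established for coat proteins, but since their partners are easy to tag, build those strains the same way, with GFP on a stable partner and the target untouched.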